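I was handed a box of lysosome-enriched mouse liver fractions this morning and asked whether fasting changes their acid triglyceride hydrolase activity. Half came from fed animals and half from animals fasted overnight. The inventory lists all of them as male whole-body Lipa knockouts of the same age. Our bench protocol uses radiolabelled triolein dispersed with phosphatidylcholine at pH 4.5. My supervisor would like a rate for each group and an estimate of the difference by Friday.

I first need to decide whether the bench substrate suits the enzymes in these tubes. Phosphatidylcholine alone causes trouble when the answer depends on lysosomal acid lipase (LAL), which needs negatively charged phospholipids to work fully. That can make wild-type and knockout liver look alike, and I would add phosphatidylinositol for such a comparison.

Here, though, both groups lack Lipa in every tissue. There is no LAL to underestimate, and no other cell type could have supplied it. I am measuring the remaining acid lipases, which work without those phospholipids. I will follow the usual protocol.

1. I will check a lysosomal marker against the homogenates, since lipid-laden livers fractionate poorly and unequal enrichment could mimic a fasting effect.
2. I will dry enough lipid for 300 µM triolein and 45 µM phosphatidylcholine, sonicate it into 100 mM sodium acetate at pH 4.5, and supplement it with 5% fatty-acid-free albumin.
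3. Each reaction will get 50 µg protein, with sample and substrate in equal volumes, for 60 minutes at 37 °C. Triton X-100 reduces activity, so I must hold detergent constant.
4. Beside the vehicle tubes and buffer blanks, I will run Lalistat 2 and orlistat separately at 20 µM. I expect little response to the LAL inhibitor and a large fall with orlistat.
5. After extracting and counting the released fatty acid, I will calculate blank-corrected rates per mg protein. Then I will report the fasted mean minus the fed mean, with a confidence interval based on individual mice.
6. If a follow-up is warranted, I will allow about 16(SD/Δ)² + 1 mice per group for 80% power, where Δ is the difference we want to detect.

The enzymes responsible are unidentified, so Friday's graph will be labelled "LAL-independent acid triglyceride hydrolase activity".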